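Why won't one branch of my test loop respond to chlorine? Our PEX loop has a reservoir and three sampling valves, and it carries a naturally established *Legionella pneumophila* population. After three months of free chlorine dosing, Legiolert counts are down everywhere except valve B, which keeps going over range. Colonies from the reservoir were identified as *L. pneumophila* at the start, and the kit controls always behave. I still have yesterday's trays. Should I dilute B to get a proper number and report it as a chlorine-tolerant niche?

Save those trays and find out what is in the wells first. Other bacteria can give the same browning or turbidity, and one living in valve B could push it over range indefinitely while the reservoir gives real positives. Your reservoir identification therefore does not cover B, and diluting might only count the wrong organism more precisely.

The essential job is to run *L. pneumophila*-specific PCR on positive wells from every tray. Choose them at random, include both sizes, and open them under BSL-2 containment. To decide how many, use 0.05^(1/n), the one-sided 95% lower bound on the true-positive fraction when all n confirm. It comes to 55% for five and 74% for ten.

Where every tested well confirms, give the most probable number (MPN) and the number checked. Where any fails, either test all the remaining positives and look up a new MPN from the confirmed large and small wells, or list the tray as unquantifiable. Don't multiply the original value by the proportion confirmed. The relationship is nonlinear, and an over-range value was only a minimum anyway.

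Next, streak the PCR-negative wells onto buffered charcoal yeast extract agar and retest what grows. If the same interfering organism keeps appearing, identify it by 16S rRNA gene sequencing.

Flag readings from discarded trays as presumptive and sample again. Draw roughly a liter at each point, concentrating what Legiolert doesn't use for plates and qPCR. If B saturates while its plates yield no *L. pneumophila* and qPCR detects it only occasionally, suspect interference. A qPCR signal without culture can also come from dead or nonculturable cells.

Base your verdict on confirmed numbers only. False wells at B would not show that the target is gone, that chlorine works, or that dosing caused the interference. You might later confirm less often at a point whose positives consistently hold up under stable conditions.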